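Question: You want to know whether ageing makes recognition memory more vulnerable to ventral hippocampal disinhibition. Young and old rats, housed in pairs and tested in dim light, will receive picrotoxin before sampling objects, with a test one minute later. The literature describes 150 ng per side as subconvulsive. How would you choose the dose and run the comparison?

Model answer: A tolerability limit is being carried over to different animals. Thresholds vary among populations, and side effects can lower a behavioural score independently of the faculty under study. If old rats tolerate the drug less well and inspect the objects less, drug sensitivity could be mistaken for fragile memory.

Ventral picrotoxin at 150 ng, and even 100 ng, can produce seizure-related signs in most rats and curtail sampling, with no aversive stressor. Findings vary between laboratories, so pilot both ages, stepping down until neither shows signs. Observe every rat from infusion to the end of testing, report all signs, and compare sample exploration with saline within each age. Add counterbalanced muscimol, because even a one-minute delay can require the dorsal hippocampus. Attribute an age difference to memory only if it persists without signs or reduced sampling.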